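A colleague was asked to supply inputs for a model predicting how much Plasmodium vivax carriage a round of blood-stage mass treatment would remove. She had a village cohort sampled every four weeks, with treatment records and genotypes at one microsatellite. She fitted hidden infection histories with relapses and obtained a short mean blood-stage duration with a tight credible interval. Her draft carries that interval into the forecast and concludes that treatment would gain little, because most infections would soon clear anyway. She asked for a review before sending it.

Give the forecasters this duration as a probable lower bound, and have them run much longer durations too. A relapse can carry the same allele as the infection before it, so one long infection resembles several short ones joined by relapses. The fit tends to prefer the split version, which shortens both duration and time to relapse. A tight interval offers no protection, and the draft may undervalue clearing blood stages.

To find the range worth forecasting, work through these steps.

1. Confirm that the model includes acquisition rates for each genotype, per-sample detectability, relapse and liver-clearance rates, and Weibull durations with mean d, shape k and scale d/Γ(1+1/k). Sample infection and clearance times with these parameters by MCMC, allowing for treatment and prophylaxis.

2. Set the detectability prior from samples taken about a day apart, or start near 0.5.

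3. Simulate this cohort over a grid of durations, shapes, detectabilities and relapse rates, reaching several times the fitted duration. Refit with the same priors and plot estimates against the truth. Keep every setting that returns an estimate like hers. This step matters most.

4. Count runs of consecutive positives, and refit without relapses. Mostly isolated positives and another short estimate would favor brief infections, although missed detections also break up runs. Drop alternate visits to see how much the schedule matters.

5. Run the forecast for each retained setting, keeping its duration and relapse rate together, and report whether the treatment decision changes.

Unless the simulations recover long durations, the report should say that the mean duration detectable by genotyping may lie well above the upper credible limit, and that relapse frequency is probably overstated. Do not apply a fixed multiplier. The bias is known from one model family with constant relapse rates and detectability, and may partly reflect misspecification.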